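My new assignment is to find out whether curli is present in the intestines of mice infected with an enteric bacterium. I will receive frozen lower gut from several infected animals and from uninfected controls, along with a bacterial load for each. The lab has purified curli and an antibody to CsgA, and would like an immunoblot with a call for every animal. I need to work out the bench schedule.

The schedule depends on getting the fibers apart. One exposure to formic acid usually does that for a culture, but in tissue nearly all the detectable curli may remain stuck at the top of the lane. A blank at the monomer position could then reflect my preparation alone. I need three full rounds of acid and drying, and I need the wells on the membrane.

On day one, I grind cecum and colon under liquid nitrogen, expecting that cecum may give more signal. Each 50 mg portion is boiled in 500 µL of SDS sample buffer for 10 minutes and spun for 5 minutes at 25,000 × g. After two 500 µL water washes, I suspend the pellet in 500 µL of 90% formic acid under the fume hood. I freeze everything in the tube at −80°C for an hour and start a 24-hour lyophilization on equipment that tolerates acid.

On days two and three, I add fresh acid to the dry residue and repeat the freezing and lyophilization. These are the days I must not cut.

On day four, the residue goes into 50 µL of 1× SDS sample buffer. Following a 2-minute spin at 25,000 × g, I load 20 µL of supernatant at once, without boiling, onto a 12% gel with a 5% stack. The stack stays on for transfer and CsgA detection.

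Bands around 15–17 kDa and 30–34 kDa indicate monomer and dimer, provided identically treated control tissue lacks them. I will also ask for tissue carrying a curli-deficient mutant. Acid-treated purified curli marks the positions but cannot show that my tissue was treated enough. Specific signal in the well alone means more rounds, while an entirely blank lane could reflect sparse colonization.

This procedure rests on limited, qualitative evidence. To check it here, I will run matched aliquots after zero, one and three rounds and see whether the bands gain signal as the wells lose it.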